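Under the electron microscope, a replication fork that has backed up shows four arms. Such forks are scarce in BRCA-deficient cells and return with the nuclease inhibitor mirin, apparently saved from destruction. But mirin also affects a rival restart pathway, and possibly makes more forks back up.

What I take from this reading is that a drug can deliver precisely the predicted result through a process nobody was watching.

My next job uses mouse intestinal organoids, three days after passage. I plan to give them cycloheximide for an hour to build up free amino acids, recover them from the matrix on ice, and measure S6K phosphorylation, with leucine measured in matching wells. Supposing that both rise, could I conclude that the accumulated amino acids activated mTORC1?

I would be inferring a route from a blocker's end result, when confirming one of its actions excludes none of the others. Rising leucine is my equivalent of fork protection, the expected explanation. The unwatched process is the decay of proteins that are no longer replaced. If one restrains mTORC1, I would give amino acids too much credit.

NPRL2, in the GATOR1 complex, is such a protein. Cycloheximide halves its tagged, overexpressed form in about 15 minutes in human cells. For organoids this is only a suspicion, and its loss isn't proven to cause activation, but I could claim just a response to translation inhibition.

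I'll remove amino acids for 50 minutes and restore them for 10, as starting conditions, beside mock-treated starved wells. For any cycloheximide work, I'll validate an NPRL2 antibody on depleted cells and sample at 0, 5, 10, 15 and 30 minutes, looking for leucine and phosphorylation to rise while NPRL2 still holds.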